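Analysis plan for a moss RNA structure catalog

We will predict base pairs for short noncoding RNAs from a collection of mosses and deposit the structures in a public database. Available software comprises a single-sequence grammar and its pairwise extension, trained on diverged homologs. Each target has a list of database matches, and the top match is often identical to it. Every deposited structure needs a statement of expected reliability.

Partners will be selected at 55–80% identity, regardless of search rank. Targets with only exact matches will be folded alone. Taking the top hit risks surplus pairs, apparently because the pairwise model has learned to associate unchanged bases with stems. For exact matches, we anticipate single-sequence sensitivity but a loss of up to roughly ten points in positive predictive value.

Because this expectation is not established across grammars, reliability statements will come from known structures folded alone, self-paired, and with diverged partners. We will report correct/reference and correct/predicted pairs separately.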